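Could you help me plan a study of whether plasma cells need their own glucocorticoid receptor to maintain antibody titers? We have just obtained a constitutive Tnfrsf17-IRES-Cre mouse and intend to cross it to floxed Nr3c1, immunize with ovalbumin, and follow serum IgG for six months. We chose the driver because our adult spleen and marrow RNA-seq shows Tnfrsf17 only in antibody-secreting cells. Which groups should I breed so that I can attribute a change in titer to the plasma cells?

Your RNA-seq profiles arise from transcripts present on the day of harvest. Deletion, however, accumulates over a cell's entire ancestry. Tnfrsf17 (BCMA) is briefly transcribed in 4- to 8-cell embryos, which probably explains why constitutive BCMA-Cre labels the whole mouse although a direct reporter is specific in adults. Your cross could remove the receptor everywhere, so altered titers could not be assigned to plasma cells.

Hold off on the cohorts and breed one litter with a lox-STOP-lox reporter. Compare blood and liver between Cre carriers and Cre-negative reporter littermates, expecting broad labeling in carriers. That expectation rests on one line and one sensitive reporter, so also test for the deleted Nr3c1 allele by PCR in T cells and liver from your first floxed cross.

For the titer study, consider CreERT2 induced in adults once the response is established. Breed induced floxed carriers, uninduced carriers and tamoxifen-treated Cre-negative littermates, and validate where deletion occurs. Before substituting another constitutive driver, inspect its gene at each stage from oocyte through early post-implantation development.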